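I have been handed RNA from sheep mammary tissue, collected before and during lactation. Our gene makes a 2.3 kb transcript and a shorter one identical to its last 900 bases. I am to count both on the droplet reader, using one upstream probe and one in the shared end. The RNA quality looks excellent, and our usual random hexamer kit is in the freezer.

I will reverse transcribe with SuperScript IV and one gene-specific primer just downstream of the shared amplicon, then partition dilute cDNA. That can keep regions together over nearly 3 kb, so double-positive droplets identify long transcripts. Hexamers would split them. For two-region integrity of long synthetic RNA, I would consider one-step with Poisson-corrected linkage instead.

Either workflow can make whole RNA appear broken, and labs get different results without knowing why. This tissue needs validation, so I will first check a full-length synthetic control against its electrophoresis trace.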